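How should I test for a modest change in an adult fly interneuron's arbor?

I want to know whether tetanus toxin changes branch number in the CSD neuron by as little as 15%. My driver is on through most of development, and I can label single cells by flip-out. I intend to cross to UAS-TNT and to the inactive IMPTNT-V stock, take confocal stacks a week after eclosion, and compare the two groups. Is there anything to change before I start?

Add a third genotype that carries the same driver and reporter but no toxin transgene. It costs one cross and tells you where your baseline lies.

IMPTNT-V can slightly alter CSD branching when expressed through most of development, even though the arbors look broadly normal. This rests on a passing observation, with no established size or direction, and it might reflect residual activity, genetic background or just sampling variation. Still, any control that moves the same way as the treatment shrinks the measured effect. With your two groups, "no difference" could mean that neither changed or that both did.

Here is how I would run it.

1. Rear the reporter-only, inactive-toxin and active-toxin flies side by side, and code the images so that you score blind.
2. Count dendritic and terminal branch points separately in singly labeled cells. Active toxin can push them in opposite directions, so a total can hide both changes.
3. Compare each toxin line with reporter-only and with the other line, giving confidence intervals. Don't apply an assumed correction to the inactive group.
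4. Decide beforehand what control shift would matter next to a 15% effect. If the interval for inactive minus reporter-only excludes every such shift, you can use the inactive control alone for this neuron, driver and readout. Otherwise, keep both controls.
5. If the controls differ, check reporter brightness, a backcrossed stock and an unrelated transgene before suspecting that the inactive protein is active.
6. Before attributing a toxin phenotype to lost neural activity, add a UAS-EGFP-Kir2.1 genotype. In this neuron, Kir2.1 reproduces the dendritic overgrowth but reduces terminal branching less than the toxin does.

Two groups would do for detecting something like a tripling of branches. For 15%, run all three from the first batch.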